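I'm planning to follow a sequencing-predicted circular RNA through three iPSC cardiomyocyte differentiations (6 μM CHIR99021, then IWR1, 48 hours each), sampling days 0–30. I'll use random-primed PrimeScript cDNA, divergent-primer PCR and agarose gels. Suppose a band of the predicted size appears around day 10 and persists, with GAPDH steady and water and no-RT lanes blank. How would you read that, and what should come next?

If this result later proved wrong, the fault would lie in the band's identity, which blank water and no-RT lanes cannot test. Divergent primers could misprime on a transcript induced during cardiac differentiation, giving the same timing with steady GAPDH. However, that product would also have to match the predicted size by chance. This is possible at agarose resolution, but less likely than amplification of the intended junction, and sequencing settles it.

A subtler possibility is a correct junction from linear RNA, through reverse transcriptase template switching or trans-splicing. A reproducible junction at canonical splice sites would favour true back-splicing, although sequence alone cannot prove circularity.

The likeliest reading is that the predicted circular RNA becomes detectable around day 10, as cardiomyocytes emerge, and remains expressed. That identification is provisional, and endpoint PCR shows neither earlier absence nor constant later abundance. The next step is to Sanger-sequence the band across the back-splice, then compare RNase R-treated and mock-treated RNA, expecting the junction to survive while linear host RNA and GAPDH are depleted. Junction-specific qPCR alongside the linear host transcript across all three differentiations would then show whether the circle is independently regulated or simply follows its gene.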